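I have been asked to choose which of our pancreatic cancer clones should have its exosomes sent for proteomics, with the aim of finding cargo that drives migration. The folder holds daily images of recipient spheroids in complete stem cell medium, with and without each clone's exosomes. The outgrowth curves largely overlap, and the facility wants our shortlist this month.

I cannot discard any clone on these curves. The recipients make exosomes themselves and sit in growth factors, which could hide an active preparation. Before choosing, I will titrate GW4869 to a dose that cuts vesicle release per cell without harming viability. Then I will give vehicle-treated and inhibited spheroids either plain liposomes or each clone's exosomes, matching DMSO and keeping the drug present. My shortlist will rest on rescue, meaning normalised outgrowth with inhibitor plus exosomes minus that with inhibitor plus liposomes. This identifies preparations that support migration when the recipients' supply runs low.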